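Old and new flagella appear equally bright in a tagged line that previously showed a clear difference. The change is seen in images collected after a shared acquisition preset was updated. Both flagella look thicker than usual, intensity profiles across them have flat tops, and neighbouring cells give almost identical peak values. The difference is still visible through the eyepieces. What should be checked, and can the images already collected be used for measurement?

The images are almost certainly saturated, which explains the flat tops, matching peaks and apparent thickening.

1. Check raw peak values for a ceiling, such as 255, 4095 or 65535.
2. Compare old and new metadata for exposure, illumination, gain, binning and bit depth.
3. Reduce exposure or gain until the brightest flagella reach about 70% of the range, and confirm that the difference returns. Save a separate preset and alert the other users.

Saturated images cannot be used for intensity or width measurements, and dropping only the clipped cells would bias the results. They remain usable for counts and approximate lengths. If only the exported copies are clipped, measure the raw files. Otherwise, reimage, using fresh fields if the slides are still good.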